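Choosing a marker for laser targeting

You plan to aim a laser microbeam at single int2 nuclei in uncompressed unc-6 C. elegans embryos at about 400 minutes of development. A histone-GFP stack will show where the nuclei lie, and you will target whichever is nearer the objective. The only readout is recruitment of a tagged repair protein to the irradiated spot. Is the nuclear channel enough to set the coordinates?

Yes, it is. Nuclear position becomes unreliable in unc-6 embryos when it is used to decide whether an intestinal ring has rotated. Nuclei can sit dorsal and ventral in a ring whose rotation is defective, although how commonly is unclear. Questions about twist therefore call for membrane outlines and a separate record of direction.

Here the nucleus is itself the target, it is chosen by its distance from the objective, and the readout lies within it. Nothing depends on how far the surrounding cells have turned. Histone-GFP shows exactly the structure you need to hit, and a membrane reporter would not improve its coordinates.

Calibrate the beam position as usual. Take a brief, low-intensity stack, select the nearer int2 nucleus, focus on its centre, and confirm its position immediately before firing. If shots miss, check alignment, stage drift and embryo age, since muscle movements begin at about 409 minutes and can shift the target.

Go ahead and aim with the nuclear channel.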